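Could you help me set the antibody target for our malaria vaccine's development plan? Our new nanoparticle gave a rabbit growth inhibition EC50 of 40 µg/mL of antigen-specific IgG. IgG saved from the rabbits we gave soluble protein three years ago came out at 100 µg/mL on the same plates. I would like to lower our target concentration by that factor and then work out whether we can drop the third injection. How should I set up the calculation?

Each EC50 reflects the vaccine, the particular cohort that responded to it, and the assay. Your shared plates control only the assay. Identically vaccinated rabbit cohorts can differ two- to threefold in potency per microgram, so your 2.5-fold advantage could vanish, taking the case for fewer injections with it. Evidence on how often this happens is sparse, so measure it in your system before changing the target.

Randomize one delivery of rabbits to nanoparticle, soluble protein on its original regimen, and negative control. Immunize them together, with the same interval from last dose to bleed. Quantify specific IgG together, balance the titrations across plates, and obtain one EC50 per rabbit. Your scaling factor is the geometric mean EC50 for nanoparticle divided by that for concurrent soluble protein. Carry both confidence limits into the target calculation, and test any shortened schedule directly.

Run the saved IgG as a separate group. If it reproduces its original values but differs from the fresh soluble protein group, suspect cohort or vaccine lot. Until then, keep your existing target.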